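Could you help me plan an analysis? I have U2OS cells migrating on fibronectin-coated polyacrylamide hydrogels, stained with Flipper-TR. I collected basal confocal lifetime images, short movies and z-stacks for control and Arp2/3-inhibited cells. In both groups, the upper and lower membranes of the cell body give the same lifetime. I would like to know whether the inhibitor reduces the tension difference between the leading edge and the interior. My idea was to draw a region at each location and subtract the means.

Your subtraction suits these data. It becomes misleading on glass or silicone, where adhered membrane reads lower than free membrane, by about 0.25 ns on glass. Capturing both at the outline probably explains the narrow high-lifetime rim seen there even without protrusion. Your cells are on hydrogel, and your stacks show that the two surfaces read alike. Mixing them cannot raise the edge value, so keep the edge pixels and proceed.

1. Use the movies to locate the edge that was advancing when each lifetime image was taken. Cell shape alone is a poor guide to direction.

2. Outline the cell on the intensity image, with treatment labels hidden. Leave out background and brightly stained internal vesicles.

3. Draw a band along the advancing edge, for example 2 µm deep, and an interior region at a fixed distance behind it, such as 10–12 µm. Use that geometry in both groups, because the difference depends on how far apart the regions lie.

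4. Estimate lifetime in each region with identical fitting settings. Pool the photons within a region if individual pixels are dim.

5. Calculate Δτ = τ(edge) − τ(interior) for every cell. Pairing the regions removes variation in baseline lifetime between cells.

6. Average Δτ by treatment within each independent preparation, and compare treatments across preparations. Show the individual cells and give the treatment effect with a confidence interval.

7. Plot the edge and interior values separately too, so that readers can see which one moved.

A positive Δτ generally indicates higher tension at the front, and a smaller Δτ with the inhibitor would support your idea. Report it in nanoseconds unless you have a calibration for these cells, since the probe also responds to lipid composition.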